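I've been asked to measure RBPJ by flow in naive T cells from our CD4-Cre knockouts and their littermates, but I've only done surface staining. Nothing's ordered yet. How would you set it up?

I'd use a Foxp3-style transcription factor buffer kit, since RBPJ is nuclear. Order that, a fixable viability dye, Fc block and an RBPJ monoclonal, ideally with knockout-validated flow data. Otherwise, rabbit clone D10A4 is a reasonable one to pilot with a cross-adsorbed Alexa Fluor 647 secondary. Rat clone T6709 can track Notch activation rather than total RBPJ in tissue, so resting controls might look deleted. That may not hold in flow, but check it against D10A4 before relying on it.

Stain 1 to 2 million splenocytes with viability dye in PBS, then Fc block and stain CD4, CD8, CD44, CD62L, CD25 and CD19. Fix for 30 to 45 minutes, wash twice in permeabilization buffer, and block with 2% serum. Give the primary an hour at room temperature and the secondary 30 minutes, washing twice after each and staying in permeabilization buffer throughout. Fixed cells pellet loosely, so spin at about 600 to 800 g.

First titrate from 1:50 to 1:800 on one knockout and one littermate, choosing the best separation. Gate live, single, CD44-low, CD62L-high, CD25-negative T cells and compare median fluorescence, as the shift may be modest. CD4-Cre also deletes in CD8 cells, so B cells are your internal positive control. Include a no-primary tube, but treat knockout T cells as the true background.

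If the peaks overlap, try formaldehyde followed by cold 90% methanol, adding PE and APC conjugates afterward because methanol damages them. An immunoblot of sorted naive cells is the fallback.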